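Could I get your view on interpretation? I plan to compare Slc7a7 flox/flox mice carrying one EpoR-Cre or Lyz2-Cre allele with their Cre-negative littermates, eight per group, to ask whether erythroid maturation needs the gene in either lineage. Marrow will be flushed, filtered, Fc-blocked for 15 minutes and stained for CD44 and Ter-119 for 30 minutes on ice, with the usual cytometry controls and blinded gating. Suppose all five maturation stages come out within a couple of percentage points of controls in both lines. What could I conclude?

I first ask what separates these mice from their littermates besides Slc7a7. They carry Cre, and both drivers are normally knock-ins that disrupt one copy of the host gene. Those effects don't cancel against Cre-negative controls, which would matter if I saw a difference. To produce this null, though, they would have to offset a real defect almost exactly across five stages, which seems very unlikely.

Next I wonder whether the gene is really gone. EpoR-Cre acts early and efficiently in erythroid cells, and Lyz2-Cre works well in granulocytes and many macrophages, although less completely in some resident populations. I would confirm deletion in sorted erythroblasts and marrow macrophages, but wholesale failure is not my expectation.

I also consider whether percentages could hide a uniform fall in output. They could, but a maturation block should redistribute cells among stages, and maturation is the question here.

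So I would conclude that steady-state marrow erythroid maturation has no substantial requirement for Slc7a7 in either erythroid cells or Lyz2-expressing myeloid cells, each tested separately. That leaves stress erythropoiesis untested. If whole-body loss does impair maturation, I would look next for a systemic cause outside these lineages.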